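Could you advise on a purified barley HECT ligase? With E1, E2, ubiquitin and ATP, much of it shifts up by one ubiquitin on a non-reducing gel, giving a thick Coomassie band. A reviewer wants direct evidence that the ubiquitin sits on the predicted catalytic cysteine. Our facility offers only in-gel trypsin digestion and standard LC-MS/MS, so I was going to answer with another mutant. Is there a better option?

Send the band. Thioesters are fragile, but an abundant conjugate can retain enough cysteine-linked diglycine for identification, even after boiling and overnight trypsin. Have the facility omit thiol reductants, which cleave the bond, and iodoacetamide, whose double adduct mimics diglycine. Search for +114.0429 Da on cysteine, serine, threonine and lysine, requiring accurate mass, site-localising fragments and absence without ATP.

Evidence on survival is limited, so process a charged E2 and its charged active-site serine mutant alongside. Heat and alkaline incubation can still cause losses. Denature scarce preparations in room-temperature SDS, and consider a short pH 5 digest if only the standards work.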